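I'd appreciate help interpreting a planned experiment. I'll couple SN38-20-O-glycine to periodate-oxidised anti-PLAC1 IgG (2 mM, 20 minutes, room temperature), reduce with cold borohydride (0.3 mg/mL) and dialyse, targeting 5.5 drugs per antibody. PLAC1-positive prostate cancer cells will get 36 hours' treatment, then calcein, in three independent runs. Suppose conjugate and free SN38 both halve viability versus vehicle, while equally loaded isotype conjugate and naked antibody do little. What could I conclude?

During brief, mild periodate treatment, the antibody is oxidised mainly on its Fc glycans, far from the binding sites. Some methionine oxidation or obstruction by drug is possible, while cold, dilute borohydride should largely spare the fold. Damage severe enough to abolish binding would make the conjugate behave like the isotype control. The proposed difference argues against that, and a modest affinity loss would not alter the interpretation.

The glycine ester then spends hours in dialysis and warm medium, where hydrolysis could release SN38 that enters cells regardless of PLAC1. Some release is likely over 36 hours. However, the equally loaded isotype has the same linkage and handling, so its small effect shows that release into the bulk medium cannot explain the halving.

Cells receiving SN38 suffer damage mainly as they pass through S phase. At 36 hours, many may be arrested yet still retain calcein. The reduced signal can therefore reflect fewer divisions as well as death, and one missed doubling could account for much of it.

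The result would support antigen-directed delivery of active SN38: the conjugate retains useful binding and reduces viable cell signal, while antibody alone does little. Matching free SN38 at one dose would not establish equal potency, which requires dose–response curves in SN38 equivalents. Competition with excess naked antibody or PLAC1 knockout would confirm target dependence, and a death marker would distinguish killing from arrest.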